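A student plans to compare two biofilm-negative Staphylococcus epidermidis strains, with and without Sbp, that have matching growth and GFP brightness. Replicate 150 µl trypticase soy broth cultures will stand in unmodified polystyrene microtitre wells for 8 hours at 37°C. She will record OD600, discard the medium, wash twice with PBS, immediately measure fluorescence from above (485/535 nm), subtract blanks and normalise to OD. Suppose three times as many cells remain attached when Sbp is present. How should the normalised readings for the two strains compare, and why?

I first want to know what each measurement counts. The OD is taken before washing, so it reflects total growth, whereas the fluorescence comes from cells that stay attached. With matching growth, the denominators should be about equal, and with matching brightness, the numerators should follow attached cell number.

Could fluorescence fail to scale with that number? This error wouldn't cancel, because the well with more cells would lose proportionally more signal. To pull a threefold difference down to twofold, though, each cell in that well would have to yield a third less light. These strains are biofilm-negative, so after two washes I expect scattered cells and small clusters, or at most a thin layer. A few micrometres of bacteria absorb very little excitation or emission light, and the turbid, fluorescent broth is gone. At an unsaturated gain, with signals above the blank, I expect a nearly linear response.

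I also wonder whether anything besides attachment differs at the time of reading. Static broth cultures become short of oxygen and somewhat acidic, which can reduce GFP maturation and brightness. However, both strains grow equally in the same volume, neither builds a thick biofilm with its own microenvironment, and both receive the same PBS washes immediately before reading. Any dimming should be a shared factor that cancels in the ratio. The polystyrene background is additive and would not cancel, but she subtracts it with the blanks.

I therefore expect the Sbp-positive strain to give about three times the normalised fluorescence of the strain without Sbp. Three times as many equally bright cells give three times the blank-corrected signal, and dividing by matching OD values preserves that ratio, which reflects greater retention on polystyrene after eight hours.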